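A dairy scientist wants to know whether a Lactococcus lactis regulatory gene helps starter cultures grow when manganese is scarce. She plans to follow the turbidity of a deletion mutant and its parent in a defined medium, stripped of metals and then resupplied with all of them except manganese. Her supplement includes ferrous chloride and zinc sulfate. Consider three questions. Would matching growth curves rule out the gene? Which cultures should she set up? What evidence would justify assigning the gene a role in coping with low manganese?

The supplement puts iron back, and that bears on all three answers.

**Would matching curves rule out the gene?** No. The manganese-sensitive ΔrsaC mutant of Staphylococcus aureus grows worse than wild type without manganese, iron and zinc, yet 1 µM iron alone reverses that defect. An iron-containing dropout therefore gives a false negative for that gene. Whether her Lactococcus mutant responds in the same way is something she has to test.

**Which cultures should she set up?** She should treat her medium with Chelex and restore magnesium and calcium, for which 1 mM MgCl₂ and 100 µM CaCl₂ are reasonable starting points. Manganese, iron and zinc stay out. After an overnight preculture in this base, she dilutes each strain 1:100 into five conditions: base alone, 1 µM manganese, 1 µM iron, 1 µM zinc, and her original supplement. She compares mutant with parent in each, checking that the parent grows enough to make this meaningful.

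A defect that manganese rescues, and that also shrinks with iron or the supplement, tells her to work without iron. Rescue by iron is no reason to abandon the gene. If the defect persists with the supplement, she can keep her medium for this mutant, while still testing others without iron before excluding them.

**What would justify assigning the role?** She needs independent evidence, because the base is short of several metals. One workable route is to restrict metals with calprotectin and ask whether deleting the manganese importers worsens the defect, comparing the combined mutant with the importer-deficient parent. This growth test belongs in defined medium, as the defect can disappear in rich broth. A stronger signal from a manganese-starvation reporter would add support, and normal cellular manganese would not disqualify the gene.

She should run all five conditions first and take the mutant forward if manganese rescues it, whether or not iron does too.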